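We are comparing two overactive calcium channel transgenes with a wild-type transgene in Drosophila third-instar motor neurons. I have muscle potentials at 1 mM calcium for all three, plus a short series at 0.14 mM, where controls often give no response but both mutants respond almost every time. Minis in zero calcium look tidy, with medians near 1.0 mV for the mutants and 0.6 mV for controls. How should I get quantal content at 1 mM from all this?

You need one more set of recordings. Tidy minis are not necessarily single vesicles: in such mutants they can stay large without calcium, medians included, and would make quantal content too low. Multivesicular release is the likely cause, although the evidence is indirect.

Your 0.14 mM series cannot supply the mutant unit either, because so few failures imply that most responses contain several vesicles. Take each line down on its own, to 0.1 mM or below if necessary, until about 80% of trials fail. Leave out tetrodotoxin, use strong stimuli, and run roughly 500 trials, scoring only correctly timed responses. Read q at the center of the first histogram peak above the failures. Do this for both mutants rather than borrowing the control value, and check that a further calcium reduction leaves each peak unmoved.

Quantal content is then approximately V/[q(1 − V/D)], where V is your 1 mM mean and D is reversal minus resting potential. Make sure the muscles have comparable resting potentials and input resistances in both baths.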